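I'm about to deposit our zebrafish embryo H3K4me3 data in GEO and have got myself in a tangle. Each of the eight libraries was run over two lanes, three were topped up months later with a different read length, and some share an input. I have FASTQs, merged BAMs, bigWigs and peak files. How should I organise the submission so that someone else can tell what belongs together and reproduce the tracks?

Make one GEO Series with one Sample per library, and treat lanes and top-ups as sequencing runs of that Sample. Each input library is also a Sample, entered once however many ChIPs use it. This assumes the top-ups resequenced the same libraries. If you made new ones, list them separately and label them as technical replicates.

Upload the FASTQs untrimmed and unmerged, with names such as H3K4me3_24hpf_rep1_run2_L001_R1.fastq.gz, and list all of a library's files against its Sample in GEO's metadata spreadsheet. For paired-end data, give each R1 and R2 pair its own row in the paired-end section. Different read lengths can sit under one Sample, but note them in the description. If the instrument or single versus paired layout also changed, ask the curator how they want it entered.

The bigWigs and peaks are your processed files. Attach each to its Sample, and put anything combining replicates, such as consensus peaks, at Series level. Leave out the merged BAMs, which can be rebuilt from the FASTQs.

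To show what belongs together, name the matching input in every ChIP Sample's description, and add a supplementary manifest with one row per FASTQ. Include library, stage, biological replicate, run date, lane, read length, input, derived files and MD5 checksum. Build this first, because the spreadsheet then becomes mostly copying.

For reproducing the tracks, state the assembly and its source, since Ensembl GRCz11 and UCSC danRer11 name chromosomes differently, and say whether you excluded alternate contigs. Give software versions and settings for trimming, alignment, filtering and peak calling, plus the bigWig bin size, read extension and normalisation. Say whether you trimmed the top-ups to a common length and whether you removed duplicates before or after merging. Link to the scripts if you can.

Before uploading, check that each library's FASTQ read counts add up to the total in your processing logs, which catches a forgotten lane. You can keep the record private until publication and give reviewers a token.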